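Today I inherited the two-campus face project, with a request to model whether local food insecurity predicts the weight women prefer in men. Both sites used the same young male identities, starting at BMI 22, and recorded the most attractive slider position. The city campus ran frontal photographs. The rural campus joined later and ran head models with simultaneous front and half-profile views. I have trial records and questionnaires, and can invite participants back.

Before I fit anything, I notice that campus and display coincide completely. I should expect the two-view models to be set about 1.4 BMI units heavier even if the women have identical tastes. Ordinary changes of rater group do much less. I could easily credit food insecurity with a format effect.

My baseline for the rural site must therefore be other two-view 3D data or, provisionally, the city mean plus 1.4. I can't rest a conclusion on that number. It has thin support beyond a small set of young white male faces, and nobody knows what causes it.

I also need to check what the sliders changed, since BMI lumps fat with muscle. For return visits I want one continuum for each. I'll rank faces on that component, adjusting for age, height and the other component, and average about ten per extreme. Each shape will be original + (desired BMI change / BMI gap between prototypes) × (high prototype − low prototype), in fifteen steps covering ±4.

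The essential job is getting women at both campuses to do both formats in randomized blocks. Averaging each woman's model-minus-photograph difference gives me our own offset. Front-only models can wait unless we want to disentangle viewing angle from rendering.

I'll compare each format with 22 before merging files. Otherwise I might report an overall liking for lean faces that only the photographs produced.

If model settings sit mid-slider, I need to see whether trials peak there or scatter evenly, as indifferent responses might. A shifted range would help settle it.

Only then will I estimate the food insecurity slope within each format and test whether it interacts with format. Meanwhile, I can examine associations within each campus, but I'll tell the team that the raw campus gap cannot answer their question.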